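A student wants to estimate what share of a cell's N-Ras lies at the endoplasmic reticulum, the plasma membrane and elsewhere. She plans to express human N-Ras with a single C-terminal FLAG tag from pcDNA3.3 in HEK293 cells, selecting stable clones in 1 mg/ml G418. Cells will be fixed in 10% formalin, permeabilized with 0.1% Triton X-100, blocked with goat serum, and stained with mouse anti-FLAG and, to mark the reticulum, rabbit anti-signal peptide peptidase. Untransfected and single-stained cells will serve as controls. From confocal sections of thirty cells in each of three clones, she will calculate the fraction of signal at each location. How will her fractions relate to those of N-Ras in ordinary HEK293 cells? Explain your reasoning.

Let's start with what epitope tagging assumes: that the protein has a spare end where a few extra residues change nothing. Many proteins do, so we draw N-Ras and check. Its last four residues are CVVM, a CaaX motif. Farnesyltransferase modifies that cysteine, and then enzymes at the endoplasmic reticulum remove the last three residues and methylate the new end. Palmitoylation of Cys181 at the Golgi follows, sending the protein on to the plasma membrane.

Now we add FLAG after CVVM. The transferase needs the cysteine to sit fourth from a free carboxyl terminus, and we have moved that terminus at least eight residues away. Geranylgeranyltransferase I has the same requirement, so it cannot substitute. Nor will the CaaX protease rescue us by removing the tag, because it acts only after prenylation. Palmitoylation also depends on that first anchor. We therefore lose membrane targeting in essentially every tagged molecule.

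We might also worry that overexpression shifts the distribution. With a properly processed construct, high levels could swell the cytosolic and internal membrane pools, but here that is secondary, since even the weakest clone will be mislocalized. All three clones could agree well, and the untransfected and single-stained controls could look perfect, because they test only background and bleed-through.

So her fractions will not represent native N-Ras. We expect diffuse cytosolic and probably nuclear staining, with the plasma membrane share greatly underestimated, the normal Golgi pool missing and "elsewhere" inflated. Any apparent reticulum share will mostly be cytosol overlapping tubules too fine for confocal resolution. She should move FLAG to the N-terminus, leave CVVM free, choose clones with near-endogenous expression and add Golgi and plasma membrane markers. Comparing tagged and endogenous N-Ras in membrane and soluble fractions would then check the new construct.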